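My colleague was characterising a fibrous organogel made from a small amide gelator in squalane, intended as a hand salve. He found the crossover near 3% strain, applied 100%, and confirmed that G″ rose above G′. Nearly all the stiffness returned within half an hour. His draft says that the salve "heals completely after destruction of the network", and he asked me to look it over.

Flow does not prove destruction. Fibres probably survive 100% strain and reconnect, yet the same gel may scarcely recover from the much larger strains of spreading. He should run fresh samples at 100% and 700%, each through three cycles of 10 minutes of shear and 50 minutes at the same linear probe strain. He should report both as 100 × recovered G′ / original G′, emphasising the severe result. Since 700% is a thinly supported guideline, intermediate strains are worth checking, and any collapse needs confirming with roughened plates.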